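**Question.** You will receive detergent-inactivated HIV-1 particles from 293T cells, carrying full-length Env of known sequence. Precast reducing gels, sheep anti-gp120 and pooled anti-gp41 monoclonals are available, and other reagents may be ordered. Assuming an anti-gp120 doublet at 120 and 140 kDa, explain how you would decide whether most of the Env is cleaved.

**Model answer.** A proportion requires every form to be accounted for, and selective detection makes some seem absent. Endotoxin tests, for instance, overlook mycoplasma because these bacteria lack the molecule being assayed.

The form at risk here is gp160. For reasons not established, pooled antibodies can miss it near 140 kDa while staining free gp41 strongly. Assigning both bands to gp120 would then exaggerate cleavage.

I would treat the upper band as probable precursor. After checking the sequence for its epitope, I would apply the membrane-proximal external region antibody 2F5 at 2 µg/ml, with Env-free and comparably loaded gp160 controls. Specific staining of only the upper doublet band, even if weak, would support the assignment. So would preferential GNA lectin binding, and anti-gp120 products near 60 and 90 kDa after complete PNGase F digestion. With the bands assigned, I would claim predominant cleavage only if lower/(lower + upper), from unsaturated, background-subtracted anti-gp120 signals, clearly exceeded one half.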